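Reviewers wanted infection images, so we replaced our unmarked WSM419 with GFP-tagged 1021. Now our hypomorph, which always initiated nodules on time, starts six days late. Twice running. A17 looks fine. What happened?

Most likely the strain change has exposed your allele's weakness. Sinorhizobium meliloti 1021 is a poorer partner for A17 than S. medicae WSM419, and can make a hypomorph's defect look earlier and more severe even while wild type nodulates on time. The mechanism is unclear, and the effect may vary by allele. The other candidates are a burden from the GFP construct, or a weaker inoculum caused by antibiotic carryover or culture condition.

You can separate these in one experiment. Inoculate the mutant and A17 with WSM419, unmarked 1021 and GFP 1021, using about 20 plants per combination. Wash log-phase cells, match them at your usual density (an OD600 of 0.02 to 0.05 is typical), and score primordia, white nodules and pink nodules every two days through three weeks. A delay relative to A17 with both 1021 strains implicates the strain background. A delay only with GFP points to the construct or that clone, so try another. If everything is on time, it was the inoculum preparation, and if the mutant is late even with WSM419, check the seed lot and growth conditions.

For the paper, I'd start tagging WSM419 now, mating in a stable GFP plasmid such as pHC60, so the images match your existing data. Confirm normal timing before imaging threads at about 3 to 10 days. WSM419 carrying lacZ is a good fallback and makes counting easier. Keep the 1021 data separate, and don't assign the allele a general initiation defect from them alone. If the delay holds with unmarked 1021, report it as strain-dependent.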